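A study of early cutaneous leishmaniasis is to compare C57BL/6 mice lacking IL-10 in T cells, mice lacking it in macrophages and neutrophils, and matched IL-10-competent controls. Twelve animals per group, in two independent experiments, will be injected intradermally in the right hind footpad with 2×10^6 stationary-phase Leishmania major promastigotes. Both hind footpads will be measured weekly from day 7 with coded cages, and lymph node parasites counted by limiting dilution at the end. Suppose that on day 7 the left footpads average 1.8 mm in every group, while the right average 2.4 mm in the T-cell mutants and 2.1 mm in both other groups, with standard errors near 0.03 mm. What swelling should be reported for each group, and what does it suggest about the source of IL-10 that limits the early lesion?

Footpad thickness reflects normal tissue plus oedema and infiltrating cells. Subtracting the uninjected foot removes the normal tissue, and the identical 1.8 mm left feet argue against genotype differences in foot size or generalised swelling.

Needle injury could add thickness, but it should largely have resolved by day 7 and is shared by all groups. Parasites themselves contribute negligible volume, so greater swelling need not mean more parasites. If T-cell IL-10 had no early role, all three groups should be near 2.1 mm. Instead, the T-cell mutants exceed that by 0.3 mm, about seven times the roughly 0.04 mm standard error of the difference between right feet. Day 7 is not too early for such an effect, since regulatory T cells are already present and effector responses are developing.

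The swelling to report is 0.6 mm for the T-cell mutants and 0.3 mm for both the macrophage/neutrophil mutants and the controls, with errors calculated from each mouse's paired difference. This doubling suggests that T cells are the main source of the IL-10 limiting early lesion inflammation, with no detectable contribution from macrophage or neutrophil IL-10 at this time. It does not identify the T-cell subset, and parasite control must be judged from the limiting dilution counts.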